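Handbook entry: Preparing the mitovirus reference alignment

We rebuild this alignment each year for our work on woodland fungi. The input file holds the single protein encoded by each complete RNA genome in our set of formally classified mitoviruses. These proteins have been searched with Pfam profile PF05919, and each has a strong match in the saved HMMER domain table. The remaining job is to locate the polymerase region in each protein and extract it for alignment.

Use the matches directly. PF05919 can mislead in searches of cellular proteins, because its source alignment has included reverse transcriptase relatives, which can then score well. Here, every input is already the RNA-dependent RNA polymerase of a classified virus. The profile only supplies coordinates, so there is no need to build competing polymerase and reverse transcriptase profiles.

1. Apply the profile's gathering threshold to the domain table, so that the same rule governs every protein.
2. Extract each region using its envelope coordinates, which allow for uncertainty at the ends of the match.
3. Inspect short or divided matches, because an insertion can break one domain into two reported pieces. Keep the whole span when the pieces follow each other in profile order.
4. Align the regions and check that catalytic motifs A, B and C line up, since misplaced boundaries can cut off informative positions.
5. Save the accessions, coordinates and Pfam release with the alignment, so that next year's update can be made the same way.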